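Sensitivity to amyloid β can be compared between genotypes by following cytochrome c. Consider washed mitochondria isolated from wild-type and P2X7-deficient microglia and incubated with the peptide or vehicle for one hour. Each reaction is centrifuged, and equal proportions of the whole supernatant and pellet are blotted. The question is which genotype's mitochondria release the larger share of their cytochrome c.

The soluble share is a fair measure of release whenever the sampled fractions contain all the released protein. Intact microglia treated for many hours may violate this condition, since they appear to export cytochrome c in microvesicles to an extent that depends on P2X7. Here the reactions contain isolated mitochondria. There are no cells to shed vesicles, and no culture medium is discarded, so the standard calculation applies.

For each tube, calculate percentage release as 100 × S/(S + P), where S and P are the background-corrected supernatant and pellet signals. Subtract the matching vehicle value to allow for leakage caused by isolation and handling. Then take the difference between genotypes, and report it in percentage points with a confidence interval across independent mitochondrial preparations.

The usual controls are sufficient. Use the same amount of mitochondrial protein in each reaction, and keep exposures within the linear range. Probe the supernatant for COX IV to detect carryover from the pellet. High release in vehicle tubes suggests damaged outer membranes and calls for a fresh preparation.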